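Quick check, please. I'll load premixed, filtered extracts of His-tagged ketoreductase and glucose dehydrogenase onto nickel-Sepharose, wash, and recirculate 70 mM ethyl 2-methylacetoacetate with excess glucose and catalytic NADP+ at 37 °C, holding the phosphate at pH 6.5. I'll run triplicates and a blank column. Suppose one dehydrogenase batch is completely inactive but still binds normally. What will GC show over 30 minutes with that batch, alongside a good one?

The cofactor budget is the place to start. Each molecule of hydroxy ester costs one NADPH, and you supply only the oxidised form. Even if the ketoreductase carried bound NADPH through the wash, tens of milligrams would hold roughly a micromole. An illustrative 100 mL batch contains 7,000 micromoles of substrate, so that would give about 0.01% conversion.

Could something else regenerate NADPH? Reaching even 5% in 30 minutes at that scale would take about 12 micromoles per minute. Washing removes most host enzymes and metabolites, and the usual E. coli routes need substrates such as glucose 6-phosphate, which you neither supply nor have ATP to make. Trace contaminants should fall far short. Some ketoreductases can recycle cofactor using isopropanol, but your mixture lists no such alcohol.

I also considered whether the enzymes' arrangement on the column could affect cofactor exchange. Premixing should give overlapping distributions, and recirculation carries the soluble cofactor between any zones that remain. Both columns are loaded the same way, and the dead enzyme binds normally. At most, arrangement changes the good column's speed, since no proximity can make an inactive enzyme produce NADPH.

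With the inactive batch, GC should show essentially no ethyl 3-hydroxy-2-methylbutanoate over the 30 minutes, and the substrate should track the blank near 70 mM. A small early dip from dilution by column liquid or adsorption should appear in the blank too, so judge by product formation. With the good batch, product should rise steadily as substrate falls, levelling off if it approaches completion; the actual conversion depends on your enzyme loading and volume. That column will also consume about one equivalent of base per product as gluconic acid forms, while the inactive one needs almost none.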